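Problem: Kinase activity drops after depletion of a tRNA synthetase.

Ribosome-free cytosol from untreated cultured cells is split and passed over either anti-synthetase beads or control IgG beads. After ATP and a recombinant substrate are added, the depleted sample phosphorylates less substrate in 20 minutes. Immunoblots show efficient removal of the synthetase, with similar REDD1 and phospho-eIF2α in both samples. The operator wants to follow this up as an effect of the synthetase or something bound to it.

Proceed with the usual add-back and co-depletion checks. Reduced translation becomes a competing explanation when living cells spend days short of a synthetase. In that setting, synthesis can fall steeply behind normal REDD1 and phospho-eIF2α bands, so it has to be measured. Here the enzyme was removed after lysis, from cytosol without ribosomes. Neither sample is making protein, so metabolic labeling and matched translation inhibitors would add nothing.

1. Blot the input, unbound and bead fractions for the kinase to see whether it left with the synthetase.
2. Restore purified synthetase to about its original concentration, and run a buffer-only addition alongside it.
3. Keep extract volume, ATP and substrate equal, and sample within the linear period of the reaction.
4. Quantify phosphorylated over total substrate, and show both measurements.

Recovery after add-back supports a contribution from the synthetase itself. If activity stays low, look for a partner removed with it, check that the purified protein is functional, and repeat the depletion with an independent antibody.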